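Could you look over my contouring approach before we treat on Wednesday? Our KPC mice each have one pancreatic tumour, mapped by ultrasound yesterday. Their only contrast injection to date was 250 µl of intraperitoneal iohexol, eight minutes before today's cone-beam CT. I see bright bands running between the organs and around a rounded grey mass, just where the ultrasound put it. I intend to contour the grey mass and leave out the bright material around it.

Your contour is the right one. Bright patches or a bright border can belong to the tumour when a mouse has had intravenous Fenestra LC a day to at least six days earlier, because KPC tumours slowly accumulate that liver agent. Yours have received only intraperitoneal iohexol, so the bands are contrast in the fluid around the organs. Trace the grey mass along their inner edge, check it against your ultrasound and plan as usual. Repeat the injection before each session, since the outline fades within 30 to 60 minutes.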